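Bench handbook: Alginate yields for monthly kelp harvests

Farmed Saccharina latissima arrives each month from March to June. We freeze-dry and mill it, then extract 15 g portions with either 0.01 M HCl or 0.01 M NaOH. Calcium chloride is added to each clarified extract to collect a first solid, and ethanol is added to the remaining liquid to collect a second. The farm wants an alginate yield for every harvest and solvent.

Base every yield on measured sugars. These solvents release fucoidan while leaving most alginate in the tissue, and calcium does not precipitate alginate selectively. The first solid can be richer in fucose than in mannuronic acid, and its weight may exaggerate alginate severalfold, possibly tenfold or more.

1. Wash both precipitates, because retained salt adds weight. Record their dry masses and those of the starting kelp and residue. Note whether the kelp was raw or pretreated, since this changes the basis of the yield.

2. Hydrolyse some of all four materials in 72% sulfuric acid for one hour at 30 °C, then in 4% acid for one hour at 121 °C. Include a known alginate, because uronic acid recovery is incomplete.

3. Measure mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, and determine ash separately. This step matters most. The two acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin, plus cellulose in the tissue. Low fucose alone does not establish purity.

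4. Correct each uronic acid mass fraction for recovery, add them, and multiply by 0.907 to remove the water gained in hydrolysis. This gives the alginate fraction. Yield (%) is 100 × precipitate mass × alginate fraction ÷ dry kelp mass.

5. Repeat the calculation for the ethanol solid, because alginate can stay dissolved through the calcium step. Name each solid by its composition.

6. For each sugar, subtract residue mass × residue fraction from starting mass × starting fraction. The two solids together should not contain more than this. Use masses because the tissue loses weight during extraction.

Enter any unanalysed pellet as "CaCl₂-precipitated solids, alginate content undetermined", and do not compare it with purified alginate. The size of the error is poorly established, so measure it for each harvest and never apply a stock correction.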